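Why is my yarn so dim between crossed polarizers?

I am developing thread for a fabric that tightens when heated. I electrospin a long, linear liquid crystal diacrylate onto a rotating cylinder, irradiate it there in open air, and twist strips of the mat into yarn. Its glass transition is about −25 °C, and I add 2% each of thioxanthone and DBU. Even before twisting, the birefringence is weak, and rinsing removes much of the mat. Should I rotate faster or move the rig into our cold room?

The loss on rinsing points to undercuring. Faster rotation cannot preserve alignment that relaxes after landing, and a cold room will not turn your oligomer into a glass. You need earlier gelation.

Start by warming the cylinder surface to around 50 °C with an infrared lamp, with the enclosure at about 26 °C. Measure the uncured clearing point beforehand and remain under it. If it is low, this approach may not suit your material. Although heat makes the fibers runnier, it can improve both their shape and their order, apparently because the cure gains more from mobile chain ends, faster propagation and weaker oxygen inhibition. A surface speed of 8 m/s and 0.4 W/cm² of 365 nm light are workable settings.

Next, raise thioxanthone to 8–16% and DBU to 12–20% of the oligomer mass.

Your long chains also carry few acrylates per gram. Replace them with short diacrylates reacted with a tetrathiol, so that branching provides the spinnability. Define R as twice the molar ratio of tetrathiol to diacrylate oligomer, and keep it below 0.5. Try 0.3 g/mL in chloroform, going higher in both concentration and branching as the precursor gets shorter.

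Prepare several precursor lengths. With precursor and tetrathiol molar masses Mn and M in g/mol, the theoretical crosslink density is 1,000 × (4 − 3R)/(2Mn + RM) mmol/g. Aim initially for 0.9–1.4. Much looser networks tend to lose orientation, while denser ones give thread that scarcely shortens.

Test the heating yourself, because the evidence is sparse and 50 °C may not be optimal. Spin the same solution with and without it, wash in dichloromethane, and inspect the untwisted mats. Use electron microscopy for fusion and polarized microscopy for alignment, since passing one does not guarantee the other. Before making yarn, confirm orientation by X-ray scattering and check that an unloaded strip shortens and recovers over repeated thermal cycles.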